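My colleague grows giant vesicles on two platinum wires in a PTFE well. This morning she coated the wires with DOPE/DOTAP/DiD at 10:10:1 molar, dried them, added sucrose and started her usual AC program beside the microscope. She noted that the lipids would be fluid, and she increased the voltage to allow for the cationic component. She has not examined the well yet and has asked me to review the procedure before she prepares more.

This run is unlikely to give usable vesicles, and she should repeat it cold. At nearly 5 mol%, DiD favors junctions between bilayers at ambient temperature and above, which probably prevents swelling despite the added voltage. That tendency belongs to the mixture, so it should apply on platinum as on ITO.

She should chill the well until the sucrose reads 3 ± 1 °C, where the mixture is lamellar, and maintain that for three hours under the field. The value is empirical and comes from slide chambers, so she should confirm it against today's run using identical electrical settings.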